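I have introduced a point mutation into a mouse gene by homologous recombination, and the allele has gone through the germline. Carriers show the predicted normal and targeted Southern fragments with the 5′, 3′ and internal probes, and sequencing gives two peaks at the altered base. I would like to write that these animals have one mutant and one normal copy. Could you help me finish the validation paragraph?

That sentence could undercount the normal copies. Targeting can create a tandem duplication extending beyond your restriction sites, keeping a normal copy beside the mutant one. The untargeted chromosome supplies the normal band and base anyway, so your checks would still pass.

First measure the locus by digital PCR, detecting both versions. Copy number is 2 × (target/reference in a carrier) ÷ (target/reference in wild type). Two supports replacement, whereas three indicates an extra copy. Alternatively, show that homozygotes lack the normal sequence. Meanwhile, report only the mutation and fragments consistent with correct targeting.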